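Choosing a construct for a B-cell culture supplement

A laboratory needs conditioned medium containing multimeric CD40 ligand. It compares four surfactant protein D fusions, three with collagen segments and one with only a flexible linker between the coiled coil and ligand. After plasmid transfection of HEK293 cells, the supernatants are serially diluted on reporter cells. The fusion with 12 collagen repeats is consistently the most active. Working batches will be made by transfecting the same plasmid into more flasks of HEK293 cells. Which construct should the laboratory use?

The laboratory should use the 12-repeat fusion. A screen is a good guide when it makes the protein in the same way as production will, and here both rely on plasmid transfection of the same cells.

More caution is needed when plasmids are screened in poxvirus-infected cells to choose an insert for a recombinant virus. Collagen-containing fusions may then lose their lead through poor expression from the viral genome. Although the evidence for this is narrow, it justifies building a collagen-free virus beside the winner and comparing their output. The present cassette never moves into a viral genome, so that concern gives no reason to carry a second design forward.

Proceed in the ordinary way. For each supernatant, find the dilution factor that produces a chosen signal below the assay's plateau. Select the construct with the largest factor across independent transfections, prepare enough sequence-verified plasmid, and keep the DNA-to-cell ratio and harvest time constant. Titrate each working batch against a retained aliquot to set the amount added to the B cells.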